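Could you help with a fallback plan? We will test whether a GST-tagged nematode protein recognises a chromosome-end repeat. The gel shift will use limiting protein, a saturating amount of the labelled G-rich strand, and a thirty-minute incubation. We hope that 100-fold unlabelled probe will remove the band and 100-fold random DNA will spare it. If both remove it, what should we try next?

First consider what you're asking of the probe: to hold on to a rationed partner against a crowd. Even an unpromising rival can take much of a limited supply. In one guanidine synthesis, a hindered amine added merely as a base ends up consuming the intermediate that the intended amine needs.

Your random DNA could divert protein in that way. If it binds a tenth as well as the probe, that dose leaves about 9% of the band. You would underestimate selectivity and perhaps abandon a good candidate.

I wouldn't call it nonspecific on that result. It could be strongly selective, and might prefer the C-rich strand, which your assay never tests. Measure affinities by surface plasmon resonance for each strand alone, the duplex, and scrambles matched for length and composition. Immobilise about 60 response units of each biotinylated DNA, run a blank and twofold protein steps from 50 to 800 nM, and adjust to bracket each dissociation constant. Check that GST alone doesn't bind. If a preference emerges, repeat the gel with the tightest-binding DNA, subsaturating protein and graded competitor doses.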